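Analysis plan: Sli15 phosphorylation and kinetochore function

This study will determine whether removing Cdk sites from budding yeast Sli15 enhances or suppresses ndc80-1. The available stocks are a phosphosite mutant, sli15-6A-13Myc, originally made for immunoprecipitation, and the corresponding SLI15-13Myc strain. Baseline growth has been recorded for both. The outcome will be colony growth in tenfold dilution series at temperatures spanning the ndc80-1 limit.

The primary comparison will use an untagged allele. Before crossing, we will transfer the six substitutions scarlessly into native SLI15 and verify the complete coding sequence and stop codon. The direction of interaction will be assigned from independent double segregants versus single-mutant siblings.

A tag can invert that direction, and normal growth of SLI15-13Myc would not exclude an effect arising jointly from tag and substitutions. Because this concern rests on one Net1 allele, a secondary comparison will include both Myc strains. If they disagree, the untagged result will determine our conclusion.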